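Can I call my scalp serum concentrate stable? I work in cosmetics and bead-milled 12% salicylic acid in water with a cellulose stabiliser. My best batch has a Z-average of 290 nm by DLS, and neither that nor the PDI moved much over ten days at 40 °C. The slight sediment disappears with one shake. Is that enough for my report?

**Best answer:** Not until you have looked under a microscope. Salicylic acid is appreciably soluble, so fine particles can dissolve and feed micron-sized needles, especially when warm. Your finest batch may be the most vulnerable. Sparse needles can settle or miss the diluted DLS aliquot, and easy shaking only addresses caking.

Examine redispersed, undiluted samples at 200× and 500×, both fresh and after storage, without letting the slides dry. Reject any batch with needles longer than 2 µm, whatever DLS says. Until then, report only that mean size changed little and crystal growth was not assessed.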